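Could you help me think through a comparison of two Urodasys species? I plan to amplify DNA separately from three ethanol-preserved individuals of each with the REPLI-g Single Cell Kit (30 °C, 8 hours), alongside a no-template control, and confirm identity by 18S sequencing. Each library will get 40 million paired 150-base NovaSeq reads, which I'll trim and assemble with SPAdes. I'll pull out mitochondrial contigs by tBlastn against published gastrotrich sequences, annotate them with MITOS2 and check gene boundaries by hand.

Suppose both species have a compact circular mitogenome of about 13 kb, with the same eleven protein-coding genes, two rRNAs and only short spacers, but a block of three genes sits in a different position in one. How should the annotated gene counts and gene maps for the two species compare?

Moving a block of genes changes their order without changing their number. Could misassembly add a false copy? Amplification does create chimeras and uneven coverage, but 40 million read pairs should cover a 13 kb mitogenome deeply, and short spacers leave little room for confusing repeats. An artefact would also have to recur in three separately amplified individuals and survive your manual checks, which is very unlikely.

The counts should therefore match, with eleven protein-coding genes and two rRNAs, each present once, in both species. Drawn from the same starting gene and in the same orientation, the maps should agree within each species and differ between them in the position of that three-gene block.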